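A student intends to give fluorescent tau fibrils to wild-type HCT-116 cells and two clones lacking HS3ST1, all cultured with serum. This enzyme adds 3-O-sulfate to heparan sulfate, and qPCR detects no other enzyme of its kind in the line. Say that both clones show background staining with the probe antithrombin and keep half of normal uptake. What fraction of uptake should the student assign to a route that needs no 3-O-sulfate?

The usual calculation divides knockout uptake by wild-type uptake and calls the answer independent of 3-O-sulfation. Its flaw is the assumption that the knockout has none.

Write the measured modification as T = D + R, where D disappears with HS3ST1 and R remains. The knockout contains R, so the calculation assumes R = 0. However, qPCR reports transcripts and staining reports antithrombin-binding sites, and neither measures R. In HCT-116 knockouts, staining reaches background while R is most of T. The likely reason is that antithrombin recognizes only certain structures. The uptake ratio therefore gives only the fraction persisting without HS3ST1 products.

Obtaining R takes liquid chromatography-tandem mass spectrometry of wild type, each clone and a medium-only blank.

1. Release the chains from about four million cells with pronase E (10 mg per g protein, 55 °C, 24 hours). Hold at 100 °C for 10 minutes, then spin.
2. To track losses, put a recovery standard into the supernatant before DEAE anion exchange and desalting.
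3. Introduce carbon-13-labeled standards for several 3-O-sulfated structures. Cleave with 1.25 μL heparinase I and 2.5 μL heparinase II (1.2 U/ml each) in 100 μL at 37 °C for 5 hours.
4. Supply carbon-13-labeled disaccharide standards, derivatize with 2-aminoacridone, and quantify disaccharides and 3-O-sulfated tetrasaccharides from their signal ratios to the standards.

Given a clean blank, persisting structures mean that only the diminished ones count as lost. Signal confined to wild type, with good recovery, establishes depletion of the panel. A positive blank requires finding the source and repeating, starting with washed or serum-free cells.

"Will this definitely settle it for my clones?" the student asks.

No. It covers only structures with standards, it cannot show whether they carry fibrils in, and washing is not a proven cure for a positive blank. Run it to learn what was lost, and label the remaining half "uptake without HS3ST1 products."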